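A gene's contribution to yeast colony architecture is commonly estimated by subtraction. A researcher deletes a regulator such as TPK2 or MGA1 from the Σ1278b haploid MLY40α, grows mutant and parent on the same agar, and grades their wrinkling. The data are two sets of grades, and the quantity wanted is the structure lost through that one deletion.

MLY40α already has a stop in RIM15 (1216G>T), which its partner MLY41a lacks. Let r be the structure lost to that stop, d the loss from the deletion, and i their interaction. The parent loses r and the knockout loses r + d + i, so subtraction leaves d + i. For these genes, r and d are small while i is large. To obtain d, remove i by deleting in a sequence-verified RIM15⁺ parent. The lineage's MATα strains also have a modest, separate deficit, which cancels when mutant and control share a mating type.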